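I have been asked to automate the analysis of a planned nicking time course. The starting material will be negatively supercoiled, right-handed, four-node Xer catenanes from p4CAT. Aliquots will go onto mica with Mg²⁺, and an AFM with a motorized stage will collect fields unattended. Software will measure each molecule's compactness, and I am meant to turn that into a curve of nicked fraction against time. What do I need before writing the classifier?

Each image arises when a three-dimensional molecule settles onto a surface. A closed ring keeps its linking number as it lands, but can trade writhe for twist and lose most of its expected crossings. These particular catenanes can end up more open when supercoiled and more clustered when nicked. A loop induced by linking might explain that, though the cause is unsettled. Automation changes none of this, and if I code open as nicked, my curve could run backwards.

So I need molecules of known state before I need software.

1. I will split the starting preparation, nick half and mock-treat half. Both get the same cleanup, since purification might affect shape, and I will verify both on a gel.

2. I will deposit each exactly like the time points, using about 5 ng in about 20 µl of 10 mM Tris, 25 mM MgCl₂ for 5 minutes.

3. I will wash and scan in 20 mM HEPES pH 7.4, 3 mM NiCl₂, with pixels of 0.5–1 nm.

4. I will keep shape scoring separate from tracing. Crossing regions and their branches will define open, taut, clustered, bow-tie and unclassified groups. The program must retain molecules it cannot trace, or it will selectively throw away clusters.

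5. I will have the filenames masked, then score about 100 molecules per reference over three depositions.

If the supercoiled reference is clearly more compact, I can keep the usual interpretation for this protocol. If not, I could try depositing for 30 minutes in the nickel buffer. That retains more writhe, but I would have to repeat the reference comparison to see whether it separates the states.

I will reserve part of every aliquot and build the curve from gels with standards unless the references justify using compactness.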